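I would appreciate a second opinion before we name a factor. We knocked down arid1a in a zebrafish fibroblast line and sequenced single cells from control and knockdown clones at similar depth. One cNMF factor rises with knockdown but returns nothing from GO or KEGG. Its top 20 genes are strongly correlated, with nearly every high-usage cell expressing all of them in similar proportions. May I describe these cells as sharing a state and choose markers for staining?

Yes, you may. An unannotated factor can reflect transcriptional variability when its genes are weakly coexpressed, because NMF has pooled cells that each express a different subset. Your cells express the whole set together in similar proportions, so that explanation does not fit and shuffled-data tests of it are unnecessary. The empty enrichment result may simply reflect gaps in annotation. Report a coherent program of unknown function, name it after its leading genes, and choose a few abundant, specific markers. Then stain control and knockdown clones side by side.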